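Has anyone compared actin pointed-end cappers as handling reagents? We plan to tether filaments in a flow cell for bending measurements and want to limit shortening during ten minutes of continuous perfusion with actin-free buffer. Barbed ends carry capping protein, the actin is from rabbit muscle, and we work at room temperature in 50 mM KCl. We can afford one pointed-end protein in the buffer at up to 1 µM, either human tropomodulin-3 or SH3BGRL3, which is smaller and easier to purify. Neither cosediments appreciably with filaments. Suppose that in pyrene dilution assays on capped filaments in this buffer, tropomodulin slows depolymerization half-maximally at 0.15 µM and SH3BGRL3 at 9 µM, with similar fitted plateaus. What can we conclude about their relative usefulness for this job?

With barbed ends capped, shortening should come mainly from pointed ends, and the relevant quantity is how much of the time those ends are protected at an affordable concentration. Treating the half-maximal values as simple binding constants, 1 µM tropomodulin-3 gives about 87% of its maximal effect, while SH3BGRL3 gives 10%. Similar plateaus make tropomodulin the apparent choice.

For that choice to disappoint in a properly run flow cell, the likeliest cause would be a short-lived cap. Tropomodulin binds bare actin much less tightly than tropomyosin-coated actin, and would wash off in plain buffer. Here, however, the protein is supplied in the perfusate, so departing molecules are continually replaced. The dilution assay already measures protection under that kind of exchange, on capped filaments in the same buffer. I see little reason for the ranking to reverse.

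The lack of cosedimentation is unsurprising, because one or two molecules per filament end would barely register in a pellet. It also argues against extensive side binding that would alter stiffness. Monomer sequestration by tropomodulin-3 cannot explain slower depolymerization, and matters little when flow removes monomers anyway. The SH3BGRL3 plateau may be less well constrained, but even complete inhibition at saturation would leave it weak at 1 µM. Its easier purification does not compensate for that.

A bare pointed end losing a few tenths of a subunit per second would shorten by roughly half a micrometre in ten minutes. If the plateau is near complete inhibition, tropomodulin should reduce that to under a tenth of a micrometre, whereas SH3BGRL3 would barely change it.

I would use tropomodulin-3 at 1 µM throughout perfusion, and compare filament lengths at the start and end of the first run to confirm that the residual loss is tolerable. I am confident that it is the more useful reagent under this concentration limit, although the absolute shortening remains an estimate that depends on the plateau.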